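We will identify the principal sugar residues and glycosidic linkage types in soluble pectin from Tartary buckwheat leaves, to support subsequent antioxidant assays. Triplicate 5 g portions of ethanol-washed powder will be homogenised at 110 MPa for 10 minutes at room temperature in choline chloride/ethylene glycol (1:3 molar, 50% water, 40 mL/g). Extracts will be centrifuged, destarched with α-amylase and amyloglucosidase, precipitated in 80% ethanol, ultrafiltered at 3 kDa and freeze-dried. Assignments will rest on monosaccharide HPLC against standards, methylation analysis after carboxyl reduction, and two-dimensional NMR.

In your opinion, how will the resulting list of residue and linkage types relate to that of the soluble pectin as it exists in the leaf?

The step that draws attention is homogenisation at 110 MPa, because shear at that pressure can break pectin chains. This would matter for a measurement of native molecular weight or viscosity. However, a chain of several hundred residues needs only one cut to halve its average length, so even a marked fall in size leaves nearly every glycosidic bond intact, and the fragments should remain well above the 3 kDa cutoff. Aqueous choline chloride/ethylene glycol is close to neutral, and a brief, unheated extraction gives little opportunity for hydrolysis of arabinose side chains or β-elimination of the backbone. The two enzymes remove starch without cleaving pectic linkages, while carboxyl reduction makes the uronic acids visible in methylation analysis.

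The list should therefore faithfully represent the principal residue and linkage types of the leaf's soluble pectin, even if extraction shifts their proportions somewhat. The likely entries are 4-linked galacturonic acid, 2- and 2,4-linked rhamnose, and the arabinose and galactose linkages of the side chains, with NMR establishing their anomeric configurations.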